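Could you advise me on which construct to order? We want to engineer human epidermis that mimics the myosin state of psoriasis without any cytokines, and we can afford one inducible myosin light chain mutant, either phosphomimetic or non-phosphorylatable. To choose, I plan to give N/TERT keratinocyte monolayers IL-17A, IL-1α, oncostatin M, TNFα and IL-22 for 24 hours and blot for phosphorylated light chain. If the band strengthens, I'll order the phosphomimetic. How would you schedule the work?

Put a tissue measurement ahead of the order, because that blot will point you to the wrong mutant. These cytokines raise myosin light chain (MLC) phosphorylation in keratinocyte monolayers, even on soft gels, but lower it in reconstructed human epidermis at 24 hours. Psoriatic skin also shows weakened phospho-MLC at cell borders.

Allow about two weeks plus sectioning. Grow your cells on inserts, airlift them, and let them stratify for 10 days. Treat for 24 hours with each cytokine at 10 ng/mL, keeping untreated controls. Fix, cut paraffin sections, and stain for mono- and diphosphorylated MLC. Compare background-subtracted intensity per field, and keep the images as the benchmark for your engineered tissue.

Do not let broken junctions or nuclear YAP sway the choice. Both appear in either model, and in monolayers they appear even with myosin inhibited, so a myosin mutant need not reproduce them.

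Expect the diphosphorylated MLC outlines to fade in treated sections. With that result in hand, order the non-phosphorylatable construct as your candidate mimic.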